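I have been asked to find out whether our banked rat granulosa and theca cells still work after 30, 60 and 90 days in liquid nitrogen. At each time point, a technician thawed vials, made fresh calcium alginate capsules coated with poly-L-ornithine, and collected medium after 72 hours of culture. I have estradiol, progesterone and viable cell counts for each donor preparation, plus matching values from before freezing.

Could the gel confuse this comparison? After some 40-60 days inside an animal, calcium capsules can lose estradiol output while progesterone and viability hold, perhaps through calcification. Reports are inconsistent, so with implants I would check estradiol weekly to day 90. But my time points count freezer storage, and every gel was just three days old and never implanted. That late change cannot be involved. I will divide each hormone's output by viable cell number, compare it with the same preparation's prefreeze value, and report those ratios with confidence intervals alongside cell recovery.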